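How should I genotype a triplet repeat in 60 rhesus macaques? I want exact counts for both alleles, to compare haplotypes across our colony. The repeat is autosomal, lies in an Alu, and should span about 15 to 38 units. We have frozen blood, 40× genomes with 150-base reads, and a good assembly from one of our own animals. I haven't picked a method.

People will warn you about a poor reference, but your colony's assembly covers that. More important is that your longest targets almost fill a read and have borders resembling many other places in the genome. Few fragments cross such targets with enough distinctive sequence to be placed, so longer alleles get weaker support.

That probably underlies the trouble at a human Alu-embedded triplet repeat, where short-read callers can contradict long-read amplicons in most carriers of longer normal alleles. In macaques it's only a suspicion, but missed long alleles would shrink your haplotype differences.

I'd assign SNP haplotypes from the genomes, then amplify from unique flanks in every animal and collect around 3,000 nanopore reads through each animal's repeat. Use one basecalling model and size a subset by capillary electrophoresis, since deep counts can still be biased. To learn whether short reads would do in future, compare them with those validated counts in a few dozen animals enriched for long alleles.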